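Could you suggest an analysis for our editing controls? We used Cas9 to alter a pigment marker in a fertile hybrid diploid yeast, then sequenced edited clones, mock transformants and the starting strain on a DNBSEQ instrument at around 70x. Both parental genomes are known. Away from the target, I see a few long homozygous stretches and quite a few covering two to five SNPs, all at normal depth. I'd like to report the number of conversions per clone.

Hold back those small stretches for now. They may be diploid calling errors, which can survive unique mapping and indel realignment at your coverage. Closely spaced SNPs share reads and can be wrong together, and normal depth only argues against a deletion.

First, restrict the analysis to sites heterozygous before transformation and callable in every sample. Make a provisional count of runs with at least ten SNPs homozygous for one parent, filtering before you merge.

Next, test that threshold, because it has a slim empirical basis and may differ on your platform. Dissect tetrads from several of the same clones and sequence all four spores of each. Genuine homozygosity yields 4:0. Treat 2:2, or an occasional 3:1, as a failed call. Work out failures divided by tracts tested for each SNP count, then adopt the lowest threshold with no failures at or above it.

Finally, score edited and mock clones alike, noting that the totals are conservative. If a small stretch matters, confirm it by Sanger sequencing and present it separately.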